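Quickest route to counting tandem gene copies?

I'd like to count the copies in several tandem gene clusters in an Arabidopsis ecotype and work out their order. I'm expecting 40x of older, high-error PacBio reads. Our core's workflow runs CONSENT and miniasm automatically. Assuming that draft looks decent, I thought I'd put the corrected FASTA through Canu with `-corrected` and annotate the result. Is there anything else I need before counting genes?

Ask the core for the raw subreads, give those to Canu, and drop `-corrected`. The route you describe loses around a third of an Arabidopsis assembly and reduces NGA50, a measure of correctly aligned contiguity, by more than a factor of ten. Missing sequence could then pass for missing genes, and clusters split across contigs couldn't be ordered. A decent miniasm draft is no reassurance, since miniasm tolerates CONSENT reads much better than Canu does.

Keep the core's draft as a contender, though, because that pipeline can outdo raw-read Canu on contiguity in this species. Also try miniasm on the raw subreads with polishing afterward, as many correctors fragment its assemblies. Whether CONSENT is among them is unsettled.

For all three, check total size and the sequence in contigs over 50 kb against roughly 135 Mb. If the core's draft is far short, proceed with the raw-read builds. Then compare NGA50 and base accuracy, since leftover indels make intact genes look broken. Count copies in the most contiguous assembly that is accurate enough to annotate.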